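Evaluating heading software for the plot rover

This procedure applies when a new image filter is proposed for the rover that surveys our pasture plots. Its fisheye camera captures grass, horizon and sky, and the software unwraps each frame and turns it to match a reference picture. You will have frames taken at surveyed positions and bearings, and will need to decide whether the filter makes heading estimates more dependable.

1. Build a sky mask and overlay it on several frames. Confirm which pixels it selects, since a threshold can also catch pale grass.

2. Prepare three pixel versions: raw greyscale, sky set to zero, and sky set to the mean terrain intensity. Raw frames alone can flatter a filter. In simulated tussocks, viewed level and unobstructed at 1°/px, zeroing the sky takes pixels from about last place to equal with Canny edges and ahead of wavelets.

3. Process reference and live frames identically, so that the adjustment creates no mismatch of its own.

4. Run all three on a few dozen views of known bearing, displaced enough that some errors exceed 22.5°. Keep whichever fails least, because zero is not established as the best fill.

5. Test the filter at the same resolution, tilt and obstruction as the pixels, since each of these can change the ranking.

6. Record raw and sky-adjusted results beside the filter's. Approve the filter only for conditions in which it outperforms the stronger pixel version.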